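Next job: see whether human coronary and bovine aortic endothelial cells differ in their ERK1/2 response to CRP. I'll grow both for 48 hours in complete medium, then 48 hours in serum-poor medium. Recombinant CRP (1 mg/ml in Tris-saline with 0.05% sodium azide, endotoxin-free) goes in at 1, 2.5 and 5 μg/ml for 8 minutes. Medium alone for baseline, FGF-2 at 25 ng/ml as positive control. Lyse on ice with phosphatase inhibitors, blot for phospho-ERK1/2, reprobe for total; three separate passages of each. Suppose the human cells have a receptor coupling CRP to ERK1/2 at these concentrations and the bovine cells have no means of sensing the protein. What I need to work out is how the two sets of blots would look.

Serum reduction should leave basal phospho-ERK1/2 low, and 8 minutes is well placed to catch receptor-driven phosphorylation while being too short to change total ERK.

The medium-only baseline lacks the azide carried in with CRP, so could that produce a signal? The stock contains about 7.7 mM and is diluted 200- to 1,000-fold, leaving roughly 8–40 μM. Azide is normally used at millimolar levels to block respiration in cells, and endothelial cells make most of their ATP by glycolysis. This brief, low exposure is unlikely to shift ERK appreciably in either cell type.

The human blots should show a stronger phospho-ERK1/2 doublet at 44 and 42 kDa with CRP, probably rising from 1 to 5 μg/ml unless the response saturates early. The bovine CRP lanes should match baseline at all three doses. FGF-2 should give a strong doublet in both, confirming that the bovine pathway works, and total ERK should be even across each blot in all three passages.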